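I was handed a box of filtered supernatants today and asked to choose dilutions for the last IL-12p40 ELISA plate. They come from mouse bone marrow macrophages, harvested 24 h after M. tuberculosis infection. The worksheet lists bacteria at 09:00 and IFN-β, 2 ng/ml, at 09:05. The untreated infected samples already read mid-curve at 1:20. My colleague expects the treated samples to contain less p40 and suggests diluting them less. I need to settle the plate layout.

Those clock entries are five minutes apart, so this was effectively simultaneous addition. I would question my colleague's prediction if the IFN-β had gone in 8–12 h ahead, since that can push p40 up even as IL-10 climbs. These cells had no such head start, and I can expect ordinary suppression, leaving about a third of the control concentration. I'll run the treated samples at 1:10, repeat the controls at 1:20, correct for dilution, and divide each treated value by its matched control.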